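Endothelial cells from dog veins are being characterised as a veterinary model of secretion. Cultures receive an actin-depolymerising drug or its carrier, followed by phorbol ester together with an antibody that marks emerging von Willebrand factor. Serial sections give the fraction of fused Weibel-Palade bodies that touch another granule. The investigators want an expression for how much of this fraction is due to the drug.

Let the baseline fraction be b. The drug adds d, and cargo-trapping antibody adds a. Together they add a further i, probably because retained cargo stalls clathrin-mediated retrieval.

The existing comparison therefore gives (b + d + a + i) − (b + a) = d + i.

Actin disruption alone prolongs opening without promoting cumulative fusion, so d may be near zero while i is large. To check this in dog cells, add drug and carrier cultures labelled only after fixation, without permeabilisation. Their difference is d, and subtracting it from the original difference gives i.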